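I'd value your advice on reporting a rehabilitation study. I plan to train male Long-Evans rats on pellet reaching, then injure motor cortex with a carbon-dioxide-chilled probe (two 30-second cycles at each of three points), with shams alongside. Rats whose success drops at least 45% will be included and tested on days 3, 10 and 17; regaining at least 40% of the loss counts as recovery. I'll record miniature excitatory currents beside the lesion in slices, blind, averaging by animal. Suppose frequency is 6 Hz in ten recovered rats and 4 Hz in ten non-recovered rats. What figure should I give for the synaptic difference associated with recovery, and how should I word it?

If the eventual report proved misleading despite good shams and blind recording, the likeliest unseen step would be the injury itself. Milder lesions could leave both more reaching ability and more synaptic input, making spared tissue look like recovery-related plasticity. Shams cannot reveal variation among injured rats.

For this to explain the whole difference, the recovered group would need systematically less damage, enough to raise frequency by half in surviving neurons. Fixed freezing cycles at three points should limit variation, the 45% entry criterion removes ineffective injuries, and scoring recovery against each rat's own loss partly allows for severity. Some variation will remain, but nothing given suggests that it dominates. Comparing lesion dimensions and day 3 deficits would show its likely contribution. Even an imbalance would alter the explanation for the association while leaving the measured difference intact.

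A second route to error is calling the difference an increase. Each rat is recorded only once, so recovered animals might have gained input, or non-recovered animals might have lost it. Sham recordings can help separate these readings: a sham value near 4 Hz would favour enhancement, whereas one near 6 Hz would favour preservation or restoration. Frequency also reflects synapse number, release probability and event detection, so it cannot be translated directly into synaptic strength.

The figure to give is 2 Hz, or 50% higher relative to non-recovered rats. Suitable wording is: "Miniature excitatory postsynaptic current frequency in perilesional cortex was 50% higher in rats that met the recovery criterion than in those that did not (6 versus 4 Hz; difference 2 Hz; ten rats per group)." The confidence interval from the animal means, the sham value and the recording day should accompany it. This stands as an association with recovery, without claiming that the synaptic difference caused it.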